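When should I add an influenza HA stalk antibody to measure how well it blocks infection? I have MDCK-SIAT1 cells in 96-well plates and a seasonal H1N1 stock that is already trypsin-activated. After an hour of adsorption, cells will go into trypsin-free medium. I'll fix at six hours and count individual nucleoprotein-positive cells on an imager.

Best answer: Timing can be a trap whenever a readout includes stages that occur after the inhibitor is gone. In overnight assays that count multicellular foci, a stalk antibody can draw most of its potency from the overlay, probably by impeding spread, so washing it out makes it look weak.

That requires spread to contribute to the count. With no trypsin and fixation at six hours, you have a single cycle, and each positive cell records an entry event.

Use the ordinary method. Preincubate virus with serial antibody dilutions for an hour, adsorb the mixtures, wash, and add plain medium. Normalize to virus-only wells and report the EC50 as inhibition of entry.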